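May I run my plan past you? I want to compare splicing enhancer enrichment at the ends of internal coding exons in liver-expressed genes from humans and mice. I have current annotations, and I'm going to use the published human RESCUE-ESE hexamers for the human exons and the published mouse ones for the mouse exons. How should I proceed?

Most people would start by scanning each species with its own list, and here that is right. Trouble arises when a predicted list favours amino acids that its species avoids near exon boundaries. You are using the human and mouse lists, which both agree with their own species' trends, at correlations of around −0.5, where negative means agreement. No further vetting or second scan is needed. Count matches in exon flanks and cores, divide each count by the number of hexamer windows available, and compare the flank-to-core enrichment between your two species.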